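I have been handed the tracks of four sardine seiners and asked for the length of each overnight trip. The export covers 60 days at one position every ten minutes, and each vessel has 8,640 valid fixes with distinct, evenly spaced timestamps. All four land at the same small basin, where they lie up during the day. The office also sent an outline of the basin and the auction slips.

I will split the tracks at the basin outline, taking each exit as a departure and the next entry as the return. What would make me hesitate is silence near port, because a stay with no recorded position joins two nights into one trip, and a partly recorded stay can shift its endpoints. Then I would have to work out unseen visits from approach speed, distance and the length of the silence.

Here, 60 days times 144 fixes a day is 8,640, exactly what each vessel has. Nothing is missing, so every daytime stay is on the track and the ordinary rule is sound. I do not need the auction slips to find the calls.

That leaves routine work. I will screen for impossible jumps, assign the fixes to basin or sea, and drop runs of about four records or fewer at the entrance. The basin is small, so adding distance to the berth divided by speed is only a slight adjustment. I will report durations as good to about twenty minutes, or two reporting intervals.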